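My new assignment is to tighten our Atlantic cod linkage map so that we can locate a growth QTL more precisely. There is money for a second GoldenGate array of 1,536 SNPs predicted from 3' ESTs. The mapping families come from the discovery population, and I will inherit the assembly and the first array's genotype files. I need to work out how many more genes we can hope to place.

I should fill the array from untried contigs and those with a failed assay, and leave previously monomorphic contigs until last. A gene can't be mapped without a variable marker. The first two groups supply one from about half their assays, and the last from about a third. If I simply retried every unmapped gene alike, each 300 slots diverted to monomorphic contigs would cost me around 50 markers.

I can't say whether those contigs suffer from shared misleading reads or just thin coverage, but my order of preference would be the same.

So I'll filter for at least four reads and a minor allele frequency above 25%, attach the old outcomes, and switch SNPs on every failed contig. If the preferred groups fill the array, I can expect roughly 770 markers. The mapped total will be lower, since a marker also needs a heterozygous parent in our families.

Growth genes hand-picked by annotation get a separate budget, nearer four assays per marker. Monomorphic contigs go in only where I need that gene or have room to spare.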